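When an output needs only a little of the activity that drives it, most of that activity can vanish unnoticed.

Bloodstream trypanosomes illustrate this. These parasites maintain their mitochondrial voltage with an ATPase, but carry such a surplus that removing most of it leaves growth and voltage staining normal.

In blood vessel muscle, an inhibitor can lower kinase activity across the cell while sparing a hormone-like signal's maximal effect on calcium. One small, fully activated pool of kinase probably does that job.

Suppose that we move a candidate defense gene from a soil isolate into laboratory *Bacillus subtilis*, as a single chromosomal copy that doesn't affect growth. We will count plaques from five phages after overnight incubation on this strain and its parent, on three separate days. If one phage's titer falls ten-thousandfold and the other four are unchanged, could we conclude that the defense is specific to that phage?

Specificity rests on the negatives, and these come from an endpoint that a much diminished process might still reach.

| System | Activity reduced | Output that may hold |
|---|---|---|
| Trypanosome | ATPase | Growth |
| Muscle | Kinase | Maximal calcium effect |
| Infected lawn | Progeny per infection | Plaque count |

The large drop would demonstrate protection. The other four phages might also be inhibited, however, making the gene look more selective than it is.

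Plaque assays can understate defense that liquid culture reveals, probably because reduced yields still support plaques. The evidence is from one family in enteric bacteria, so in *Bacillus* this is a suspicion to test, and agreement between days does not test it.

Measure multiplication of all five phages in equally dense exponential cultures of both strains, starting at 0.001 to 0.01 phage per cell. Choose a time when amplification on the parent is at least a hundredfold and continuing. Remove cells and titer on the parent, using at least three biological replicates. Claim specificity within this panel only if the other four phages show no reduction in liquid either.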